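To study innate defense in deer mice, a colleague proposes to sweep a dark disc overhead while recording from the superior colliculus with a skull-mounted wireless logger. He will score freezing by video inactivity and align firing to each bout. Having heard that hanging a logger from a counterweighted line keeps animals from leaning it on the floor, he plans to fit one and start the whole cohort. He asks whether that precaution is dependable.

An inactivity score counts a resting animal and a freezing animal alike, and head equipment can erase the visible difference between them. With an unsupported W2100 transmitter, adult male C57BL/6N mice move with difficulty and stay still with the nose down or head tilted, bracing the device on the floor or wall. The recordings can be good while the freezing scores are unusable. Reviewing the footage by eye seems unlikely to recover them.

Deer mice with this logger may or may not respond that way. A counterweight is a sensible first attempt if they do, but it has to prove itself on his rig before he stakes a cohort on it. I recommend these steps.

1. Choose three or four implanted animals that have had no conditioning or exposure to the disc.
2. Film each from the side in the test arena, without the stimulus, for a full session with the logger and another without. Counterbalance the order.
3. Compare time immobile and time propping the head, and note any labored movement.
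4. If the logger causes propping or adds immobility, fit the counterweighted line or use lighter hardware, then repeat both sessions.
5. If animals in the final setup hold their heads normally and are about as mobile as without it, score freezing in the usual way.
6. If ambiguous postures continue, report no freezing from the equipped animals. Show the same stimuli to a separate cohort without loggers, and compare firing during the sweep with baseline in the recorded group.

The last option gives usable behavior and physiology. However, he could no longer align firing to bouts or sort recorded animals by how much they freeze, nor assume that both groups reacted equally. Since bout alignment is his aim, he should implant only the pilot animals now and choose the design after viewing their films.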